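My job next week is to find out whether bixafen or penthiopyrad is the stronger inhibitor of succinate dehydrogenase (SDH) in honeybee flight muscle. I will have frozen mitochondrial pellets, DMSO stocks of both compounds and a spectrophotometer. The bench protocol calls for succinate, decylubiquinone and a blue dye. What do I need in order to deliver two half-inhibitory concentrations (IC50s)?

I should measure inhibition with and without added quinone before fitting any curves. Bixafen's effect on thawed bee mitochondria changes when decylubiquinone goes in, so simply following the protocol would build the recipe into my answer. I can't assume that penthiopyrad moves equally, or at all.

I need a reaction that works unsupplemented, and succinate-driven cytochrome c reduction at 550 nm does. After roughly locating each IC50, I'll replicate four conditions there: DMSO, fungicide, DMSO plus 80 µM decylubiquinone, and fungicide plus that quinone. I'll subtract matching blanks with SDH blocked by malonate. Fractional inhibition is then one minus the fungicide rate divided by its own DMSO rate.

This readout also depends on complex III. I'll therefore repeat the titrations on glycerol-3-phosphate with antimycin blanks, following up any inhibition with a direct complex III assay at one stated decylubiquinol level. For bixafen in bees, control inhibition comes close enough that my report must mention a possible complex III contribution.

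If quinone shifts either compound's inhibition, I'll run both final curves without it.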